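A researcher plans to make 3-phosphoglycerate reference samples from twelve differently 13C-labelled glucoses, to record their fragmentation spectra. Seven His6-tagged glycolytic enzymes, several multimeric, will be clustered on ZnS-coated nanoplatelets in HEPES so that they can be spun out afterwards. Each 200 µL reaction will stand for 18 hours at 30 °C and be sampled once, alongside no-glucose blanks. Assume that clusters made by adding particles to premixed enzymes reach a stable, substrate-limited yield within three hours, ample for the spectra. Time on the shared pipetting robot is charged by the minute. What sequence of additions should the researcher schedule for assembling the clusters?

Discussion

Start with what the samples must deliver, which is enough labelled 3-phosphoglycerate at 18 hours to give a spectrum. The choice is between adding particles to premixed enzymes and loading enzymes one at a time, with extra transfers and waits. The longer sequence earns its cost only if it improves that final sample.

First, consider cluster structure. His6 tags bind the ZnS surface tightly, and multimeric enzymes carry several tags that can bridge platelets. Addition order could therefore change cluster size, enzyme proximity and the rate at which intermediates pass along the pathway. However, the premixed preparation reaches a substrate-limited yield within three hours. A faster arrangement would reach the same plateau earlier, and even a preparation running at half speed would finish with twelve hours to spare.

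Second, consider competition for the surface. An enzyme added early could occupy sites and exclude later ones, leaving a step underrepresented. Premixing exposes all seven to the particles together, and the stated yield shows that every activity is sufficiently present. Nothing suggests that staged loading would make the clusters easier to spin out, since the bridging multimers are there either way.

Third, consider whether the long incubation or the labels alter the argument. Product loss overnight would matter, but the yield is given as stable. Carbon isotope effects on rates amount to a few percent at most, negligible against a sixfold margin in time. Triose phosphate isomerase merges the two halves of glucose, so some substrates will give mixed labelling patterns, but that follows from the pathway regardless of assembly order. All twelve glucoses can therefore use the same preparation.

The researcher can confidently schedule the short sequence: combine the seven enzymes in HEPES as one master mix, add the nanoplatelets in a single step, mix and allow assembly, then dispense into the twelve reactions and their blanks. Sequential additions or a comparison of orders would spend robot minutes without improving the spectra.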